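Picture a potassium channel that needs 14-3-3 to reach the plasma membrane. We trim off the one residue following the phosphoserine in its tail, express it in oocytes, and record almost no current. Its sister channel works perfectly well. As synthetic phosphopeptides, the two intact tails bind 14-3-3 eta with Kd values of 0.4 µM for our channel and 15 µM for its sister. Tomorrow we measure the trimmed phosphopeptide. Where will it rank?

It will probably come second, ahead of the working sister. Start from its own parent and multiply by 3 to 25, giving about 1 to 10 µM. That factor comes from limited evidence, so tomorrow's titration is the test. Why shouldn't we rank it last? Trimming can also slow phosphorylation, and the oocyte suffers both defects together, whereas our peptide arrives with its phosphate attached. To see the other defect, compare parent and mutant in a short kinase reaction, and measure their phosphorylated fractions in cells using phosphate-affinity gels.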